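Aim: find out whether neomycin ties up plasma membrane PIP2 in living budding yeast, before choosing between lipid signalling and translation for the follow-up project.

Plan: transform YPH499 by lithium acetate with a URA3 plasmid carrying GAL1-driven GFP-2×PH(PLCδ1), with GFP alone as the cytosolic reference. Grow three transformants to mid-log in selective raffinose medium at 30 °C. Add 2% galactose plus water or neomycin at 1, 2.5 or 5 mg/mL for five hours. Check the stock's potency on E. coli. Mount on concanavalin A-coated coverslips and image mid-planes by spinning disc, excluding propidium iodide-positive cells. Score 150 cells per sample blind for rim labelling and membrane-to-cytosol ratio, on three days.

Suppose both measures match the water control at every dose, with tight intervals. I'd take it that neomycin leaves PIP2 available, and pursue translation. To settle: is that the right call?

An unchanged rim is informative only if neomycin had a fair chance to displace the probe. Your doses are roughly 1 to 8 mM outside the cell, against perhaps micromolar reporter inside, which looks like an overwhelming excess. However, PIP2 faces the cytosol, and neomycin is a polycation that crosses membranes poorly. Laboratory yeast are generally quite tolerant of it, and the salts and acidity of synthetic medium further hinder aminoglycoside uptake. If a thousandth of the external concentration were free inside, you would have only a few micromolar. Killing E. coli verifies the stock but says nothing about that exposure.

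The competition is also uneven. A single PH domain binds PIP2 with roughly micromolar affinity, and the tandem probe holds on considerably more tightly because one domain stays attached while the other rebinds. Neomycin probably needs roughly ten micromolar or more at cellular salt levels, and abundant RNA will absorb much of what enters. It could therefore displace weaker native PIP2 partners while leaving your probe on the membrane. Tight intervals would not distinguish this from a real absence of binding.

Adding drug together with galactose could reduce reporter synthesis, but scorable rims and an unchanged ratio make that a lesser concern. Five hours should allow induction from raffinose and GFP maturation. Excluding propidium iodide-positive cells is sensible, although it leaves precisely the cells whose membranes best exclude the drug.

I am fairly confident that choosing translation on this result risks following a false negative, particularly as poor entry would keep neomycin from ribosomes too. I would defer the choice and make two changes. First, establish intracellular action in this strain and medium at these doses, for example with a stop-codon readthrough reporter. Second, repeat the imaging with a weakly expressed single PH domain shown to respond to partial PIP2 depletion. If neomycin acts inside while that probe stays put, pursuing translation becomes reasonable.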